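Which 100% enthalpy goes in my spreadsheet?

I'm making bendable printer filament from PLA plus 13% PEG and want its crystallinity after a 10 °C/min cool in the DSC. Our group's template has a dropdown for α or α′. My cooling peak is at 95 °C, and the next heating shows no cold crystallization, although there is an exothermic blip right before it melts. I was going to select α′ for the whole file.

**Accepted answer:** One setting can't cover both ramps. Pick α for cooling: divide the running enthalpy per gram of PLA by 45.7 + 0.74T − 0.0011T² (J/g, T in °C) and keep the maximum. Apply α′ only to whatever grows on the way back up.

The "below 100 °C means α′" rule comes from unplasticized PLA, and PEG moves that boundary down. Your blip may simply be α′ that crept in during heating and then converted. Selecting α′ throughout risks a relative overestimate of around 30%. Few formulations have been verified, so get a diffraction pattern if you can.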